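One added oxygen atom makes a peptide 16 daltons heavier. A mass spectrometer watching only the original mass loses sight of it, so in a protease assay an oxidized but uncut peptide is scored as destroyed.

Mycoplasma in a culture of intestinal worms goes unrecorded too. Endotoxin tests respond to lipopolysaccharide, which many bacteria carry but mycoplasma lacks, so contaminated medium can pass. Each test is taken to cover a whole class while sensing a property of only some members.

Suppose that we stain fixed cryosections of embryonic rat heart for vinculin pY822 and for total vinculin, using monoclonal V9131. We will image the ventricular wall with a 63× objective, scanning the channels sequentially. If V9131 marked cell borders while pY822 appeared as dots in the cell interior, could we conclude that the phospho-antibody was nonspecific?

That conclusion requires a blank in one channel to exclude every variant of the protein, yet it excludes only those displaying the recognised feature. V9131 is the monitored mass or the endotoxin test, and phosphorylated vinculin may be what slips past. We would risk discarding a good antibody along with most of its real signal.

In developing mouse heart, genuine pY822 forms cytoplasmic puncta that neither V9131 nor V4505 labels, possibly because a different conformation hides their epitopes. Phospho-staining therefore need not fall within total staining. For embryonic rat this remains a suspicion, to be tested by removing the phospho-epitope. Newborn mouse hearts with and without the non-phosphorylatable Y822F mutation provide a strong test of the antibody. On the rat sections themselves, use two weaker checks: genuine dots should fade after phosphatase treatment and appear with a second pY822 antibody. Then locate them against alpha-actinin for cardiomyocytes and N-cadherin for junctions.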